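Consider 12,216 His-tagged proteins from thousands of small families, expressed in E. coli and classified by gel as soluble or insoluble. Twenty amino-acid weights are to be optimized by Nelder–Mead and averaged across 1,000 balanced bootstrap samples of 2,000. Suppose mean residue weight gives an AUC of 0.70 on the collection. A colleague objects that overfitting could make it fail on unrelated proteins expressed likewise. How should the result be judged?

Let's ask what separates this collection from unrelated proteins expressed likewise. The host, tagging and gel readout are shared, so the main difference is that these proteins helped choose the weights. Bootstrap averaging stabilizes the fit but doesn't cancel that advantage, because every sample comes from the same collection.

How large could the advantage be? We are fitting only twenty weights to 12,216 outcomes. Even if relatedness reduces that to two or three thousand independent examples, we have at least a hundred per parameter. A rough estimate of the optimism is a few thousandths to about 0.01 in AUC, against a margin of 0.20 over chance.

Could the weights recognize families instead? A few dominant families might steer them, but we have thousands of small ones. A composition average has no capacity to memorize them, and their individual quirks should largely cancel.

We should judge 0.70 as real, moderate discrimination and expect about 0.69–0.70 on unrelated proteins produced and scored the same way. It should be labelled as a training-set figure, and refitting with whole families held out would document the small gap, but failure through overfitting is very unlikely.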